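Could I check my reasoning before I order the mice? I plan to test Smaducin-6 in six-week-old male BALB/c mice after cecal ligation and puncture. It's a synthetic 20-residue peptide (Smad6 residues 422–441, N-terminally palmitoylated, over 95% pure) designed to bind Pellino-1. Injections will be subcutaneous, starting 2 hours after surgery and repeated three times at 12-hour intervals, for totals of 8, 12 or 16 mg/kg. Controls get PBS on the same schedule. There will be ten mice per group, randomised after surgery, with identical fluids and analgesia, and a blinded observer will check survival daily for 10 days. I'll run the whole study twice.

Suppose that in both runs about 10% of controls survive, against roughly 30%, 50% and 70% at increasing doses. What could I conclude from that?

Let's follow the peptide into the mouse. At two hours, bacteria are leaking into the peritoneum and macrophages are already signalling. Our peptide arrives under the skin, where its lipid tail probably makes it associate with membranes and albumin and leave gradually. Further doses at 14, 26 and 38 hours cover the period when inflammation builds and deaths begin, so it is plausibly present while it can still help.

Could the tail or general chemistry do the rescuing? We are giving a roughly 20 g mouse at most 80 micrograms per injection, about a tenth of it palmitate, which is trivial beside its own fatty acid turnover. Some lipopeptides kill bacteria or neutralise endotoxin, but that usually requires a strongly cationic molecule reaching them at adequate concentration, and ours must travel from a distant depot through albumin-rich fluid. A single palmitoyl group also lacks the lipidated cysteine structure of classic TLR2 agonists. These effects would have to rescue six extra mice in ten from an established polymicrobial infection, which seems unlikely, although PBS controls cannot exclude a contribution.

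So we could conclude that Smaducin-6, started two hours after surgery, reproducibly improves ten-day survival in a dose-dependent way in these mice. Pooled, that is about 14 of 20 survivors at the top dose against 2 of 20 controls. Your design supports that claim. Survival alone would not establish sequence specificity or action through Pellino-1, so if we want those claims too, we should add a palmitoylated scrambled peptide at 16 mg/kg and measure target engagement.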